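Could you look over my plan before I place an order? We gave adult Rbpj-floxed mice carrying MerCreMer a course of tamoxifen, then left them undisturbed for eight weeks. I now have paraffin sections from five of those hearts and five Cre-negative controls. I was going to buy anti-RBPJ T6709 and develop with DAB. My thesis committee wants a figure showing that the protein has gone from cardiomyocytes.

Order a total-RBPJ antibody instead, such as rabbit monoclonal D10A4 from Cell Signaling. T6709 staining reflects Notch activation, which is scarce in undisturbed adult hearts. Your controls would probably look as empty as your knockouts while still containing the protein.

Titrate D10A4 from 1:300 and stain both genotypes together. Your figure should show positive cardiomyocyte nuclei in controls, with negative ones beside positive non-myocytes in knockouts. Findings on these clones vary among labs, so borrow a little T6709 and compare the two on spare control slides.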